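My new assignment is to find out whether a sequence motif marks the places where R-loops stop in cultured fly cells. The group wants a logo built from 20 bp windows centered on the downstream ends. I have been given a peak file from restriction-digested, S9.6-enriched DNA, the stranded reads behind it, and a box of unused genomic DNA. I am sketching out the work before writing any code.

My logo depends on those ends being real, and this file would probably hand me restriction recognition sites. I need new libraries first. Mung bean nuclease, at 5 U per 100 µl overnight at 37 °C, will strip the displaced strand and cut junctions with little hybrid loss. S1 could move my windows off target and degrade the strand-specific map. I'll then purify, sonicate, immunoprecipitate, sequence single-stranded libraries and center windows on stacked read starts. Base-level accuracy is only lightly supported, so I'll verify a known synthetic junction before trusting any motif.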